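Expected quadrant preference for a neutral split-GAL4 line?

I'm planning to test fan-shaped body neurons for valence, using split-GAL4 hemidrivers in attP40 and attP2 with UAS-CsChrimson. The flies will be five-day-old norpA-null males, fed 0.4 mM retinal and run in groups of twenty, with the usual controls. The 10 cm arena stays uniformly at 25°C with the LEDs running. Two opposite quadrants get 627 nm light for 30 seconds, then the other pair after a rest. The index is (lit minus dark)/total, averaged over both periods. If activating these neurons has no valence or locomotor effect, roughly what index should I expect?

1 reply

With the neurons assumed neutral, any preference has to come from some other way of telling lit quadrants from dark ones. The first candidate is vision. Flies are often treated as blind to red, yet they can see 627 nm at optogenetic intensities, which can bias sighted controls. Your males are norpA-null, however, so they lack the phospholipase C needed for normal phototransduction. Cryptochrome responds to much shorter wavelengths, and the residual rhodopsin signalling that can entrain the clock is unlikely to steer a fly within 30 seconds.

Heat would be the next route, since blind flies still avoid warm patches. You have specified a uniform 25°C with the LEDs running, which removes the arena gradient, and direct warming of such a small body should be slight at ordinary stimulation intensities.

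Then there is CsChrimson outside the intended cells. Retinal feeding would make any leaky expression functional, and insertion sites, particularly attP40, can have effects of their own. But an insertion that changes general activity does so in all four quadrants. Leak would have to drive behaviourally relevant neurons strongly enough to shift the group, and nothing you describe suggests that. Your usual controls already cover the possibility.

Finally, flies may cluster or favour one side of the arena. Swapping the illuminated pair and averaging cancels a fixed spatial bias, while clustering adds scatter without favouring light. For twenty independent flies choosing evenly, the standard deviation of a single index is about 0.22, falling to about 0.16 across two independent periods. An individual group scoring plus or minus 0.2 would therefore be unremarkable.

Expect a mean index of about zero, usually within roughly 0.1 either way once you have a dozen or so groups. I'm quite sure of that baseline for this genotype and arena.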